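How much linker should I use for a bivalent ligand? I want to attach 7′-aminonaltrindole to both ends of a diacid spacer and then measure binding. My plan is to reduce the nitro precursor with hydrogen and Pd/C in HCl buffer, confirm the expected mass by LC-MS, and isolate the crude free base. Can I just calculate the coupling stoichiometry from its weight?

Fix the reduction first. Yours gives a monochlorinated amine as a byproduct, so that weight would include an impurity that could end up on either end of your spacer.

Raney nickel with hydrazine delivers clean amine and saves time and expense. Add wet catalyst to the substrate in ethanol, then 7.7 equivalents of hydrazine dropwise, and stir for one hour at room temperature under nitrogen with a vent. Use a hood (hydrazine is toxic) and keep the pyrophoric catalyst wet.

Pd/C in acetic acid should also avoid chlorination, though you would need to check for m/z 464/466. I would use nickel, then calculate the linker charge.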